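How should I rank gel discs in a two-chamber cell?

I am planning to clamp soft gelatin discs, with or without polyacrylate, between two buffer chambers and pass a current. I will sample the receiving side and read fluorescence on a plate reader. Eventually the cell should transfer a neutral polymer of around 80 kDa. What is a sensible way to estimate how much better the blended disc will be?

Most people would reach for a small fluorescent dextran and apply its ratio to everything, assuming that neutral molecules all ride the flow alike. In dilute crosslinked gelatin channels, though, 70 kDa dextran has roughly half the apparent mobility of 3 kDa dextran, while in gelatin-polyacrylate it has roughly 1.5 times as much. The small probe can shortchange the blend by a factor of about three.

Labs do not all agree on this, and your discs and readout are different, so treat it as a reason to test two sizes in your cell.

Run neutral 3 and 70 kDa dextrans in parallel in your working buffer, using at least three discs of each kind. For each, measure the steady arrival rate with current and without it. Divide the difference by donor concentration, disc area and field. The field is current times the disc's own resistance, divided by its thickness. Watch the temperature, as thick gels may overheat at 1 V/mm.

Calculate blend over plain separately for each dextran, merging the ratios only if they match within error. Rank the discs for your polymer using the 70 kDa values.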